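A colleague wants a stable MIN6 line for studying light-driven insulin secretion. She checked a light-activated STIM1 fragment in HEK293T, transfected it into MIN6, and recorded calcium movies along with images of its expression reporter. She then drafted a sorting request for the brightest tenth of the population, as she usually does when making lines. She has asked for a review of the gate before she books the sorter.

That gate could collect her weakest responders. STIM1 actuators relying on endogenous Orai can produce less calcium signal at higher expression, despite working almost uniformly in HEK293T. The evidence comes from one β-cell line, so she should check her own movies first. She should plot each cell's (F − F0)/F0 near 100 seconds against reporter brightness, where F0 is unstimulated fluorescence, keeping dim cells and nonresponders. If responses decline, she should sort dimmer cells or co-express species-matched Orai, which should make responses largely independent of expression. She should confirm that bright cells recover before sorting them.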